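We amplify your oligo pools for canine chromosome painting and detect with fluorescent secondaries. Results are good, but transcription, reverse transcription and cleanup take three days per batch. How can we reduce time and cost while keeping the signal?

I'd drop transcription and reverse transcription and try the purified PCR product as your probe. It takes about half a day and removes the most expensive reagents. Whole chromosome paints often have signal to spare, and detecting both strands can match single stranded probes. That is less certain in dog, so test one chromosome first.

1. Amplify from a frozen first round stock, using labelled primers that add a secondary binding flank at each end if needed. Run a cycle series and stop before the plateau, often at 12 to 20 cycles.
2. Pool several 100 µl reactions, column purify, and confirm a single band.
3. Try 10, 20 and 40 pmol per slide (20 pmol of a 100 bp product is about 1.3 µg).
4. Add 1 µl of a 10 µM premix of four secondaries: both flank sequences and their reverse complements, with the primers' dye at both ends. Both probe strands bind the chromosome, so four give more signal than two, even though they can pair in solution.
5. Denature everything together in hybridization mix at 90 °C for five minutes, chill on ice, and hybridize to denatured slides overnight at 37 °C. Wash as usual, with no second hybridization.

Compare with your current probe at identical exposure. If it is too dim, phosphorylate the unwanted strand's primer and digest that strand with lambda exonuclease, which adds about two hours. Then use only the two secondaries complementary to the remaining flanks.

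For small or sparse targets that stay dim, keep your present method, but transcribe for four hours and use magnetic bead cleanups. One large batch, frozen in aliquots, can last months.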